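A mass spectrometrist would naturally expect salt to make proteins look compact. Yet a floppy protein held together by opposite charges expands, because dissolved ions screen the attraction. Even the ammonium acetate used as buffer does this.

Microbiologists meet a related surprise. Strong phosphate, harmless alone in mildly acidic broth, can sharply increase the inhibition of bacteria by organic acids, possibly through ionic strength. In both fields, the medium helps to produce the result.

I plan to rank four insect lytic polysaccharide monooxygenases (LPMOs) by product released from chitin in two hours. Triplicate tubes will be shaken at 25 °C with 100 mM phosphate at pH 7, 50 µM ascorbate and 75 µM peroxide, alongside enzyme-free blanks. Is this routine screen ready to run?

Every tube shares one concentrated additive, and weak effects grow large at such excess. Phosphate is my counterpart to the ammonium acetate, and my blanks, like buffer-only cultures, cannot reveal an interaction. A sensitive enzyme might be ranked too low, although I don't know that any of these is sensitive.

The screen needs a pilot first. Phosphate can make copper reduction ten times slower in certain LPMOs, which cuts product only once re-reduction is limiting, and it can accelerate inactivation by peroxide. That is no simple salt effect that I can assume or correct for. I will compare each enzyme in phosphate and MOPS at pH 7, measuring reduction by anaerobic stopped-flow fluorescence, initial rate from early samples, and lifetime from full curves with fresh enzyme added at any premature plateau.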